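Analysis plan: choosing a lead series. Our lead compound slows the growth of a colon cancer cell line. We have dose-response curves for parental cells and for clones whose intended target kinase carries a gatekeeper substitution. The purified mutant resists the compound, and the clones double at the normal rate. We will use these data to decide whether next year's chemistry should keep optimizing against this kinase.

The obvious rule is to stop unless R = EC50(mutant)/EC50(parental) exceeds one. However, cells with a half-active mutant may grow normally by relying on another kinase. If our lead inhibits that backup too, resistance can vanish or reverse.

Before deciding, we will compare drug-free phosphorylation of a separate substrate per amount of each enzyme. We will also plate both genotypes with a selective backup inhibitor and a backup-sparing target inhibitor that the mutant resists. Hypersensitivity to only the former suggests compensation, leaving the target undecided. Evidence for this effect is limited to one kinase.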